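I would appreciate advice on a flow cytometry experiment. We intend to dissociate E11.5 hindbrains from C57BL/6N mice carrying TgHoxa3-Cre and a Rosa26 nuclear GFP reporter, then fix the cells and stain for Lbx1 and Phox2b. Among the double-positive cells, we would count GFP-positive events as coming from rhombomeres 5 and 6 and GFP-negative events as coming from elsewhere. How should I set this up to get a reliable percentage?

Use MafB-Cre to define your GFP-positive gate. At E11.5 it recombines all of r6, while TgHoxa3-Cre leaves part of that segment unrecombined. Your proposed cross would put some r6 cells in the "elsewhere" gate, and no adjustment of the cytometer can recover a reporter that was never switched on. The missed cells include the whole Lbx1/Phox2b group that settles beside the nucleus ambiguus, which most likely originates in caudal r6.

Breed the two drivers separately to your reporter and dissect the same stretch of hindbrain each time. Set the GFP threshold with Cre-negative littermates. Run embryos individually and calculate 100 times the GFP-positive Lbx1/Phox2b events divided by all Lbx1/Phox2b events.

Dissociation destroys position, so keep some littermates for sections. Stain them for Hoxb4, confirm that GFP extends to the r6/r7 boundary, and look for spread into r7. Also check for Cre expression beginning in the neurons themselves.

Once those checks pass, report the MafB-Cre percentage as your r5/r6 estimate, and treat the TgHoxa3-Cre percentage as a partial count.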